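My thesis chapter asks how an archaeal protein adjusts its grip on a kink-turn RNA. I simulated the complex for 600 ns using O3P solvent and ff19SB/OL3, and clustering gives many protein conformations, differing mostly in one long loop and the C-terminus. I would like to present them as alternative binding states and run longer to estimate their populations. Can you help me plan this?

A protein that is coming apart also produces new clusters. Your combination of parameters can cause this, beginning at loops, termini and any metal sites, so inspect each cluster for lost native structure before calling it a state.

Estimate populations from new replicas in fixed-charge water, comparing ff19SB/OL3 in OPC against ff14SB/OL3 in SPC/E. Record binding contacts and the kink-turn's tertiary contacts from start to finish, since OPC sometimes disrupts such interactions beyond 500 ns. The evidence covers few complexes, but treat states found only in polarizable O3P as suspect.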